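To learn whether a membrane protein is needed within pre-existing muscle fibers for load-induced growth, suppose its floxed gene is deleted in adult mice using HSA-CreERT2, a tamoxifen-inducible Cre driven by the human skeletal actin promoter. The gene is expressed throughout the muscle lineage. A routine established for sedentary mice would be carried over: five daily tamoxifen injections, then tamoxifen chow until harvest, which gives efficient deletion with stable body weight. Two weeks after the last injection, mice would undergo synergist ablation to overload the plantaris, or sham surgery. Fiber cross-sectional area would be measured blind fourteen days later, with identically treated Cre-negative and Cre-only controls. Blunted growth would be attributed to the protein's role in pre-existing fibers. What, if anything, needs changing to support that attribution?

The attribution requires that the groups differ in growth because of the deletion, and that the deletion be confined to pre-existing fibers.

Tamoxifen could affect feeding or growth after surgery despite stable weights in sedentary mice, but identically treated controls share that exposure. Cre-only mice cover Cre toxicity, shams reveal baseline atrophy, and blinding protects the measurement.

Confinement depends on where the promoter is active while tamoxifen is present. HSA is silent in quiescent satellite cells, so deletion in sedentary muscle is essentially restricted to fibers. Overload changes this. Satellite cells proliferate, differentiate and either fuse with existing fibers or form new ones, switching on skeletal actin as they differentiate. With tamoxifen chow still supplied, the gene can then be deleted in differentiating cells, newly added nuclei and new fibers, although results on deletion in satellite cell progeny differ between labs.

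Because the gene is expressed throughout the lineage, that extra deletion could matter. Impaired fusion or poor growth of new fibers could lower mean cross-sectional area even if the original fibers had no need for the protein. Neither control would expose this, since neither loses the gene in any cell.

Ending tamoxifen before overload removes the problem. Deletion in existing myonuclei is permanent, while satellite cells activated after clearance retain intact alleles. Their fusion may restore some expression, so normal growth would not prove the protein dispensable, but blunted growth would support the proposed attribution.

The tamoxifen chow should therefore be omitted in all groups, keeping the five injections. Extending the interval before surgery to about four weeks gives tamoxifen and its active metabolites a margin for clearance. Since the established efficiency included chow, deletion after injections alone should be confirmed in plantaris fibers at the intended time of surgery.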